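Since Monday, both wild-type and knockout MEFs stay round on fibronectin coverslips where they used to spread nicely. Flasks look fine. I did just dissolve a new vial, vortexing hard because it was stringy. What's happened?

Your new fibronectin is the likely culprit. It aggregates when vortexed, and the strings were undissolved protein, so little usable material reached the glass.

Start a fresh vial. Add the recommended solvent, usually to 1 mg/ml, and leave it at 37°C for 30 to 60 minutes without agitation. Dilute gently to 10 µg/ml in PBS, coat for an hour at 37°C, and freeze the remaining stock in single-use aliquots. If strings persist, buy it as a solution.

To confirm, plate wild-type cells on coverslips coated with the vortexed stock and with fresh or borrowed fibronectin, plus a plastic well. Good coating should give spreading within an hour. If both coverslips fail, try freshly acid-washed glass. If cells also stay round on plastic, check your trypsinization and plating medium.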